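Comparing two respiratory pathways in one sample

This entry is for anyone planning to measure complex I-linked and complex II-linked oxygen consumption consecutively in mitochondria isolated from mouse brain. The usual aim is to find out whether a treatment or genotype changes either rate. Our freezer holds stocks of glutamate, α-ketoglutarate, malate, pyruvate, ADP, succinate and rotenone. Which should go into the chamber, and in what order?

1. Begin with 10 mM glutamate and 2 mM malate. Choosing α-ketoglutarate instead cuts the eventual succinate rate by approximately 40% or more, even after rotenone, and can make unequal groups appear equal.
2. Obtain the complex I reading. One workable option is adding 2 mM ADP and 10 mM pyruvate in EGTA-free medium.
3. Continue, for example, with 10 mM succinate and 1.5 µM rotenone, whose plateau gives the complex II reading.
4. If you need α-ketoglutarate oxidation, use a fresh aliquot so that it cannot distort your succinate comparison.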